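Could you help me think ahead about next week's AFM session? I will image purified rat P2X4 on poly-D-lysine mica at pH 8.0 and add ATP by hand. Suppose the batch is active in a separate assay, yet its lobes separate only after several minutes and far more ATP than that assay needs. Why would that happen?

This channel can indeed look slow and insensitive under those conditions, but the reason is unsettled. Firm attachment might hinder its subunits, the positive coating might attract ATP, or pH and delivery might explain much of it. It responds within seconds on uncoated mica pretreated with 1 M KCl, imaged in calcium-free saline at pH 7.4, with 200 µM caged ATP released by UV. That changes several things together, so it will not identify the cause. Use it for your timing anyway, record a baseline and a UV-only control, and tolerate the moving particles.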